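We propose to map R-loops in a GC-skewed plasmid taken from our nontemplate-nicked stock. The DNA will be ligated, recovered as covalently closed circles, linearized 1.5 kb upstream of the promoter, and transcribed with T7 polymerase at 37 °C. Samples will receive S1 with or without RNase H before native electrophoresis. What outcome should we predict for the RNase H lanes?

Your control relies on a displaced strand returning once the RNA is gone, so I checked the history of that strand. Given a free end, it can peel away and pair internally, apparently by forming hairpins. This is why RNase H can make an R-loop that starts at a nick more vulnerable to S1. It strips the cover from a template whose partner is folded elsewhere, and cleavage yields a discrete upstream fragment and a downstream smear.

Your stock begins with a nick, but you seal it and keep only closed circles before transcribing. The later cut is far from the R-loop region. The polymerase therefore meets an intact template, on which RNase H does restore the duplex.

Keep the design as written. Predict that RNase H will abolish the R-loop's S1 sensitivity, leaving full-length DNA with little breakage.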